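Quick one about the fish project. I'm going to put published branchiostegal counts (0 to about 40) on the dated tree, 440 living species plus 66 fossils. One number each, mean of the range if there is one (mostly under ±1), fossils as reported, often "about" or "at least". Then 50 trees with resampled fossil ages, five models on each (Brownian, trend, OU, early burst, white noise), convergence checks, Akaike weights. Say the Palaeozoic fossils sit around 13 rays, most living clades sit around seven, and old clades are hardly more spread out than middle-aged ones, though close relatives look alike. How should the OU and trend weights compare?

OU should take most of the weight, probably on nearly all 50 trees, with trend well behind. That assumes your OU fit estimates the root state separately from the optimum, which the fossils make possible.

Both models can then get you from 13 rays to seven, so what separates them is the spread. The trend model is Brownian motion with a drifting mean, and its variance keeps growing with time, so a clade twice as old should have roughly twice the variance. Under OU, the pull towards an optimum makes variance level off, as it does in your old and middle-aged clades. The resemblance between close relatives counts against white noise, while Brownian motion and early burst predict no consistent decline.

Could using one number per species be doing some of that work? Unmodelled error at the tips can favour OU, because it looks like fast recent change that never accumulates. To produce your pattern, though, it would have to be comparable to the differences across whole clades. Yours is mostly under one ray, in a trait that spans 0 to 40 and has shifted by about six. Noise large enough to flatten the spread among old clades would also blur the likeness of close relatives, and that is still there. The fossil counts are rougher, but "about" can err either way, and "at least" means the true count may be higher, which for the Palaeozoic fossils would make the decline larger. The fitted pull might be a little too strong, but I wouldn't expect the ranking to change.

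So go ahead with the means. Expect a root in the low teens and an optimum near seven or slightly below, describing a decline that slows as lineages approach that value.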